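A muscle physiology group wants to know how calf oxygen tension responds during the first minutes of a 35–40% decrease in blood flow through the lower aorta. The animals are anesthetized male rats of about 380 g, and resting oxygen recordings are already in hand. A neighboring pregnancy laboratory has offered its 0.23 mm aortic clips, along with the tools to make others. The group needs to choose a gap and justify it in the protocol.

The choice follows from how a clip limits flow. As a rough model, let a pressure difference P drive blood through a downstream resistance R, so that baseline flow is P/R. A clip adds a series resistance C, making flow P/(R + C). The fraction lost is therefore C/(R + C).

Losing 35–40% requires C to be about 0.6R. The borrowed clips might seem suitable, because the pregnancy model is commonly said to lower perfusion by 40%. However, a 0.23 mm gap initially removes roughly 85% of aortic flow in a dam of similar weight, which puts C near 6R, about ten times too high. Distal pressure and later tissue flow cannot stand in for this immediate flow, because real vascular beds change resistance and recruit collateral supply.

Viscous resistance in a narrow slit varies approximately with the inverse cube of its gap. Cutting resistance tenfold thus means roughly doubling the opening. This agrees with the practical starting value of 0.43 mm. The model is crude, and that value rests on older calibration for pregnant rats, so males need their own check.

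1. Specify the target as distal aortic flow during the first five minutes after clipping.
2. Prepare gaps of 0.38, 0.43 and 0.48 mm.
3. In pilot males, seat a transit-time probe downstream of the clip site, between the renal arteries and the iliac bifurcation.
4. Hold anesthesia constant, record ten minutes of baseline, apply the 0.43 mm clip, and record five more minutes.
5. For each rat, calculate the percentage lost as 100 × (1 − flow after / flow before).
6. Open the gap if too much is lost and close it if too little is lost. The steep dependence on gap calls for small changes.
7. Monitor blood pressure, and examine hindlimb function in any rat allowed to recover.

Repeat the calibration whenever body size or clip construction changes, since either alters the balance between C and R.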